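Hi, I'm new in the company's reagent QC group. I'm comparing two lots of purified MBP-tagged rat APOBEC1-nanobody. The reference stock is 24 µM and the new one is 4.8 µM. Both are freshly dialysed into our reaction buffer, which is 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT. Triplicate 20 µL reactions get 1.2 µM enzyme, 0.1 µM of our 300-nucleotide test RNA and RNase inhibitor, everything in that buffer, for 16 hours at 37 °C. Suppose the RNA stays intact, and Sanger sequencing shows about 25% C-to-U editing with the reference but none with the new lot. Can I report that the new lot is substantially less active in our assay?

Reaching 1.2 µM in 20 µL takes 1 µL of your reference and 5 µL of the new lot, so the stocks make up 5% and 25% of their reactions. That gap would matter if they brought in salt, glycerol or imidazole, since extra salt in particular could weaken RNA binding. Here both have just been dialysed into the reaction buffer, and everything else is in that buffer too. The larger addition simply replaces the same solution, and even the DTT is equally fresh.

Each tube contains 24 pmol of enzyme and 2 pmol of RNA, a twelvefold excess. An ordinary pipetting or concentration error of 10 or 20% would shift the editing somewhat, but would hardly erase it across three reactions. Sixteen hours is long enough for the reference to plateau or lose activity, yet a plateau would tend to let a weaker lot catch up, so it does not manufacture your difference.

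Nuclease contamination could have spoiled the comparison, but your RNA is intact. The reference also shows that the shared substrate, reverse transcription and sequencing can reveal editing. The new protein might be aggregated, misfolded or carrying a bound inhibitor, but each would be a property of that lot and an explanation for its poor performance. Your claim does not depend on knowing which applies.

Sanger traces usually cannot distinguish editing below roughly 5% from background. Your 25% is well clear of that floor, so seeing nothing implies about a fifth as much editing or less, while leaving room for some residual activity.

Yes, you can confidently report that the new lot is substantially less active in your assay. State that, at 1.2 µM enzyme under matched conditions in triplicate, the reference gave about 25% C-to-U editing and the new lot gave none detectable by Sanger sequencing.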